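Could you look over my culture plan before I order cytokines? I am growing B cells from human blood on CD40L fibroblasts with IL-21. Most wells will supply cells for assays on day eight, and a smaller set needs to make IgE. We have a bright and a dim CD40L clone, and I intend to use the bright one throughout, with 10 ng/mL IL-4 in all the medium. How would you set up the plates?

Leave IL-4 out of the expansion wells and use about 10 ng/mL IL-21 alone. In these cultures, even 1 ng/mL IL-4 can reduce survival and yield, and strong CD40L expression deepens the loss.

For the IgE wells, switch to the dim clone and use plenty, around 4,000 feeders per 1,000 B cells in a 96-well plate. Titrate IL-4 from 0.1 ng/mL, give it only at seeding, and replenish just IL-21. The evidence covers few feeder lines, so compare live counts on both clones with and without IL-4.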